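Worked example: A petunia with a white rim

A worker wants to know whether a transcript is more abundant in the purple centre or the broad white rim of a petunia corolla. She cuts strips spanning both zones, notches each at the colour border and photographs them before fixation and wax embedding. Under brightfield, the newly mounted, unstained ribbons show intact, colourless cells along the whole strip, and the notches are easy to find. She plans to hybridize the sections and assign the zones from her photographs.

Her plan is sound. Where pigment persists through embedding, as it can in snapdragon, sections should be photographed before dewaxing destroys that direct record of the pattern. Her ribbons are already colourless, even in the formerly purple zone, so there is no such record to save. She should dewax and hybridize normally, include a sense control, and orient each section against its fresh photograph using the notch and petal margin. Shrinkage makes the match too rough for offsets of a few cells, but it is adequate for comparing two broad zones.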